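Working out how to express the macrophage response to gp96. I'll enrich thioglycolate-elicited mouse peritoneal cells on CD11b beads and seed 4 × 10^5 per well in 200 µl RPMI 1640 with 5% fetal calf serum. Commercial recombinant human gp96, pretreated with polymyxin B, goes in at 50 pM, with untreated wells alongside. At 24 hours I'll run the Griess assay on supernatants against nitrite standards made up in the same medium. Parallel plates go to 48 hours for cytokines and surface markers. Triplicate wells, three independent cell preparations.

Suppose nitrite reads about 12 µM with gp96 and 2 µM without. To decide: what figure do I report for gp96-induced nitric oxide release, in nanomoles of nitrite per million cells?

The Griess reaction responds to nitrite, a stable oxidation product of nitric oxide, by forming a dye read near 540 nm. Phenol red and serum can contribute background or alter the colour yield, but standards made in the same medium account for this, and subtracting untreated wells removes basal production. To explain the result, interference would have to mimic 10 µM nitrite in treated wells alone, which a picomolar protein addition cannot plausibly do.

Some nitric oxide ends up as nitrate, which the assay does not see. That fraction can be substantial, so the reading understates total nitric oxide production. It does not affect a figure expressed as nitrite, however, and the large nitrate content of RPMI 1640 stays invisible because there is no reduction step.

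If gp96 were inactive, treated wells should remain near 2 µM unless a contaminant stimulated the cells, with endotoxin the obvious candidate. Here, 50 pM gp96 is only about 5 ng/ml. Even assuming one endotoxin unit per microgram, that would deliver roughly 0.5 pg/ml, whereas this much nitrite generally takes something nearer nanograms per millilitre. The preparation would need to be grossly contaminated, and polymyxin B pretreatment makes that explanation less likely still.

The induced concentration is therefore 12 minus 2, or 10 µM. In 200 µl, this is 2 nmol per well, and dividing by 0.4 million cells gives 5. The figure to report is about 5 nmol nitrite per million seeded cells over 24 hours, above untreated controls (6 with gp96 versus 1 without), with the spread calculated across the three cell preparations.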